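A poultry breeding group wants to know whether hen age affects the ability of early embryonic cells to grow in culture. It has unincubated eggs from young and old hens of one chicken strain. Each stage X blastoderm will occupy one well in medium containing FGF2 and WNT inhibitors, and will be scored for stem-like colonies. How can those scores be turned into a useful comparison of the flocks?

A positive well arises when an embryo supplies capable cells and its surroundings keep them undifferentiated. Let q be the probability of the first event, and s the probability of the second given the first. Among n embryos, the expected number of positives is n × q × s. With k positives observed, the efficiency k/n therefore estimates q × s.

The breeders care about q. If s is equal for both flocks, their expected difference in efficiency is s × (q for young hens − q for old hens). A small s hides even a large biological difference, so the first task is to raise it.

In this medium, s depends heavily on the feeder. Primary mouse embryonic fibroblasts, the customary choice, let most chicken cells differentiate, leaving roughly one embryo in ten positive. The STO fibroblast line supports most embryos. Using two WNT inhibitors improves matters further on STO but does not repair the loss on primary cells. The procedure follows from this.

1. Expand one STO batch for both flocks in DMEM with 10% fetal bovine serum. Apply mitomycin C at 10 µg/mL for two hours, rinse, and freeze.
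2. One day before dissection, plate the feeders in 24-well plates coated with 0.1% gelatin.
3. Disperse each area pellucida into its own well with IWR-1, XAV-939 and 4 ng/mL FGF2. Exclude PD0325901 and CHIR-99021, which lower colony formation.
4. Renew the medium daily. At two to three days, use Accutase for five to seven minutes and replate on STO in 12-well plates.
5. Score flat colonies with large nuclei and prominent nucleoli, confirm pluripotency markers, and report k/n with a binomial interval for each flock.

Score early, since growth persists for only several passages. The feeder preference is unexplained and not widely verified, so check your batch and inhibitor doses on surplus eggs.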